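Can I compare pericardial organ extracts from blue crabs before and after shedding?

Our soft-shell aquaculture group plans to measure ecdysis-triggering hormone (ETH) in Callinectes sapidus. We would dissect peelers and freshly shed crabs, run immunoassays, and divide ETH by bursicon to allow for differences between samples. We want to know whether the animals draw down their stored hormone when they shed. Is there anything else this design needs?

It needs evidence that you have collected the entire organ at both stages. In the shore crab, Carcinus maenas, ETH is concentrated beside the branchiocardiac veins and bursicon is widely distributed. Partial organs there can yield many times less ETH, likely because the rich regions are lost, and dissection is especially awkward around the molt. Dividing by bursicon might leave such a loss uncorrected. The same problem is unproven in blue crabs, so use the following as your starting point and check it in your species.

1. Locate the peptides. Double immunolabel intact organs to see where ETH lies and whether bursicon shares that location.

2. Test the reference. Take both organs intact from three to five intermolt animals. Leave one uncut, and divide the other into the regions beside the veins, or wherever your staining places ETH, and the remainder. Assay both peptides in each extract. The two portions should add up to about the uncut organ. If the remainder is poor in ETH yet rich in bursicon, abandon the ratio. Keep bursicon as a reference only if it shares ETH's location or follows its loss.

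3. Inspect before extracting. The first remedy to try is to score each organ for intact ETH-rich regions and discard incomplete ones. Decide from anatomy, because a low reading could be the biology you are seeking.

4. Sample hemolymph at close intervals through shedding. In shore crabs, ETH peaks in the low nanomolar range just before the animal is fully out and subsides within two hours, so start with that window. Verify co-elution with synthetic ETH by HPLC, since nonspecific signal probably raises apparent titers. A surge shows release, but not which organ supplied it or what share was spent.

5. Match the claim to the dissections. If peelers and shed crabs both provide verifiably whole organs, compare ETH per organ. If either group does not, state what you recovered and make no drawdown claim, even with constant bursicon.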